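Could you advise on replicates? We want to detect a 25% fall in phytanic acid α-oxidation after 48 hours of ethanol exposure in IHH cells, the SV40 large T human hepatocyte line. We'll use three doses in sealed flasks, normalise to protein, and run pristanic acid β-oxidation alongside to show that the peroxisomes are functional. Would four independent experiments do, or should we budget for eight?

Either number assumes a healthy starting rate, and your evidence for that will come from a different reaction. Pathways housed together can fail separately. If yours is already barely running, repetition mostly refines your estimate of background.

Expect exactly that in IHH. The line lacks PEX7, which imports proteins with peroxisomal targeting signal 2 (PTS2), including the hydroxylase needed for α-oxidation. Both α-oxidation and plasmalogens are markedly low before any treatment. Pristanic acid oxidation and catalase import look fine, so your control would pass and you could wrongly report that ethanol has no effect.

Move the study to HepG2. Stain it and your IHH stock for catalase and the PTS2 protein thiolase, since the IHH evidence comes from a single stock. Competent cells should show puncta for both. Then run untreated HepG2 and cell-free blanks on several days, and calculate your replicates from the variation in blank-corrected pmol per hour per mg protein. If you add plasmalogens, budget for control skin fibroblasts too, as HepG2 can be very low and must first be measured against them.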